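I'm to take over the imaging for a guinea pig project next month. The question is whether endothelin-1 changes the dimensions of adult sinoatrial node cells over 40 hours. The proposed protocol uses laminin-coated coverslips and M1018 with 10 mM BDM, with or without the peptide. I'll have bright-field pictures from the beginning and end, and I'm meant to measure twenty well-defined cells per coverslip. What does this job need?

First I need controls that hold their shape. Cultured pacemaker cells can shorten and round up in BDM, at least those from mice, and picking twenty tidy ones could hide that from me. Labs disagree about BDM, and the benefit of the alternative, (S)-nitro-blebbistatin, isn't established for guinea pig cells, so I'll find out directly.

I'll split each of three isolations into no drug, 10 mM BDM and 20 µM (S)-nitro-blebbistatin. At 0 and 40 hours, I'll take wide pictures at random stage positions and trace every cell's midline. My shape score will be 100 times the number of elongated cells divided by the number of all cells, however round. I also want counts per field, or I could mistake the loss of round cells for improvement.

If BDM holds the cells well and isn't beaten, I'll stay with it and check firing after washout. If they all fare badly, I'll look at the isolation, medium and doses. If the nitro compound does best, I'll put it in both the peptide and control dishes and score those by whole fields too.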